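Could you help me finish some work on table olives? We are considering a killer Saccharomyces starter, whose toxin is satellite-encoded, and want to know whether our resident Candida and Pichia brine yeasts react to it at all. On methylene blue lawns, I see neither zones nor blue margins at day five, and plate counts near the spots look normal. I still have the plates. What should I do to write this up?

Zones, dye and plate counts all register inhibition or death, so they can miss the same response together. A yeast may stay fully viable while slowly forming a raised white halo rich in elongated cells. Evidence for this is narrow, and your brine yeasts need their own check.

1. Keep your plates and watch for rings resembling heavy growth.
2. Cure the starter on rich medium with about 5 µM cycloheximide. Confirm loss of the satellite double-stranded RNA and of killing on a sensitive lawn.
3. Spot both versions on fresh lawns, in about ten independent replicates. Use a known halo-forming pair to time the endpoint. Failing that, alternate-day readings for two weeks are an untested starting point.
4. Sample beside both spots and from distant lawn, even if no ring appears. Count elongated and normal cells by one fixed rule, and compare the ratios.

Attribute a halo to the toxin only if the cured starter lacks one, since nutrition also affects shape. Write "no response detected" only if inhibition, death and shape change all remain absent with working controls.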